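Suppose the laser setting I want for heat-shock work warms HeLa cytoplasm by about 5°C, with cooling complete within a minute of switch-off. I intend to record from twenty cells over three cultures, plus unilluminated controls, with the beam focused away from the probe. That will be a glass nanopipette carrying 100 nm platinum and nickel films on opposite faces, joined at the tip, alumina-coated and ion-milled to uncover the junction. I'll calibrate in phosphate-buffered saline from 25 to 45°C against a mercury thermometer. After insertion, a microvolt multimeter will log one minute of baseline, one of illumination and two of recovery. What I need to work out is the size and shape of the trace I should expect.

Milling leaves two dissimilar metals touching cytoplasm, and electrochemical potentials can reach hundreds of millivolts, against a thermal signal of microvolts. However, the platinum and nickel are joined, so that galvanic cell is short-circuited at the tip. The meter sees only the small resistive drop produced by the reaction current. A submicron exposed area should pass picoamps, perhaps a nanoamp at most. Even 1 nA through a generous 1 kΩ gives just 1 µV, or about 0.1°C, and any steady contribution disappears on baseline subtraction. The alumina covers the remaining metal, so cellular chemistry is too small an influence to alter the trace.

Bulk platinum/nickel gives roughly 15 µV/°C, making 5°C about 75 µV. Thin films usually give less, so the working estimate is roughly 30–75 µV, with the exact expectation being five times the slope from the saline calibration. With the beam focused away from the probe, the junction should follow the cytoplasm, and its own response is far faster than the logging.

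The trace should be flat for the first minute, then rise steeply at switch-on and round off towards a plateau equivalent to about 5°C. At two minutes it should fall, quickly at first and then more slowly, reaching baseline by three minutes and staying there for the last minute. Unilluminated cells should remain flat apart from noise and slight drift.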